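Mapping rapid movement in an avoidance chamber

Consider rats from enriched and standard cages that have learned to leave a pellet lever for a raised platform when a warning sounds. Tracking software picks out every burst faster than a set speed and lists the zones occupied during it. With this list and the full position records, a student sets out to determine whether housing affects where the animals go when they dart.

A detected burst may be just the fastest piece of a journey. Two rats can both run from lever to platform, yet the early sprinter scores “lever” and the late sprinter scores “platform.” Before comparing housing groups, widen every burst by about one second at each end, checking on video that this captures the whole movement. Then reassign it to lever, platform, both or neither. Present the two classifications together. If a housing difference disappears after widening, the groups may simply reach top speed at different points along the same route.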